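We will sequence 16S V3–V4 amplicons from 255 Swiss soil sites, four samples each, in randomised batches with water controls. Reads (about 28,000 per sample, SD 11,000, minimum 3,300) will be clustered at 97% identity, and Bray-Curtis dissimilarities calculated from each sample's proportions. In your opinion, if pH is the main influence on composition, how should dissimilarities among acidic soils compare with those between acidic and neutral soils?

On proportions, Bray-Curtis dissimilarity is one minus the summed abundance that two samples share, taking the smaller value for each taxon. Common taxa therefore carry much of the weight, and each rare one contributes very little.

Shallow samples do miss rare taxa and estimate proportions less precisely, which raises their dissimilarities somewhat in communities as diverse as soil. To create or erase a pH pattern, however, depth would have to track pH or produce noise rivalling the biological turnover. Most samples here will have tens of thousands of reads, even 3,300 captures the dominant groups, and randomised batches spread run effects across soil types. Unequal depth should add modest scatter without changing the comparison.

If pH is the main influence, dissimilarities among acidic soils should be clearly lower on average than those between acidic and neutral soils, and should rise as the pH gap widens. Acidic soils will share abundant acid-adapted taxa, such as subgroup 1 Acidobacteria, that become scarce near neutrality. They will still differ with vegetation and moisture, so the two distributions will overlap somewhat.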